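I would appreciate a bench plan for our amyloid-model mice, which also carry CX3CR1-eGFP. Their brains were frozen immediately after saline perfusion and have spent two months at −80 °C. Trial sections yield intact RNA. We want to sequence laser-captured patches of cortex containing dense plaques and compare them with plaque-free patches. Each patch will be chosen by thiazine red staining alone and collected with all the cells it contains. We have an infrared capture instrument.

Ordinary fresh-frozen processing suits this experiment. It causes trouble when cells must be recognized by soluble eGFP, which usually glows weakly after such handling. For that purpose, you would perfuse with sucrose and soak the unfixed brain in sucrose overnight before freezing. Your patches are selected by a dye applied to the section, which binds insoluble amyloid. The reporter plays no part in selection, so go ahead with the stored brains.

1. Clean the cryostat and tools, and prepare RNase-free solutions.
2. Cut 8-µm sections onto glass slides. Keep them at −80 °C and use them within two days.
3. Put each slide directly from the freezer into 70% ethanol for one minute.
4. Apply 0.165% thiazine red in 75% ethanol for one minute. Rinse three times in 75% ethanol, for 15 seconds each time.
5. Give the slide one minute each in 95%, 100% and 100% ethanol, then five minutes in each of two xylene baths.
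6. Dry it under vacuum for an hour or more. Keep room humidity controlled and finish collecting within three hours of taking it out.
7. Locate the red plaques and lift patches of a consistent size, adjusting the laser for each slide. Collect an equal area of plaque-free tissue from the same cortical layers on a separate cap.
8. Lyse the material when the session ends and freeze it. Pool by animal and patch type, purify the RNA on columns, and prepare low-input poly(A) libraries.

Run one slide all the way through first to confirm that plaques are distinct, patches lift cleanly and the remaining tissue still gives good RNA. In the analysis, pair the two patch types within each mouse. Because the patches contain mixed cells, differences can reflect cell composition as well as gene regulation, and in situ hybridization will help locate the transcripts you care about.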